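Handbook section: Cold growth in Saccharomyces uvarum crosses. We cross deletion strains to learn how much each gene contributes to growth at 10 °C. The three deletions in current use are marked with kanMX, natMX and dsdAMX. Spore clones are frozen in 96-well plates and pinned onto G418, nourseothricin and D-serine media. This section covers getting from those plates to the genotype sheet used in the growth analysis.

1. Enter D-serine scores as provisional. They can be wrong far more often than antibiotic scores, and 10% random miscalls shrink that gene's estimated effect by about 20%.
2. **Type every clone at the dsdAMX locus by PCR**, from the stock being assayed. Good controls and 1:1 ratios cannot replace this, because parents do not represent all backgrounds and opposite errors cancel.
3. Combine flanking, cassette and native-gene primers so that each allele gives its own band size. Run both parents and water to reveal failure or contamination.
4. Repeat blank reactions, which tell you nothing. For double bands, restreak and check ploidy, since both alleles are present.
5. Check the antibiotic loci in about 30 clones of varied genotype to catch gross problems. A confirmed error means typing everyone at that locus.
6. Retest disagreements from single colonies, and tally them by direction, plate and background to expose systematic faults.
7. Keep plate, PCR and final calls separate for traceability. Leave unresolved calls missing and recheck segregation.

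Evidence on this marker is thin and may not transfer between species, so measure our own disagreement rate.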